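A flavoprotein's radical can absorb less light at 377 nm once a partner protein binds, possibly because the flavin is shielded. A fit built from the separate proteins' spectra cannot allow for this dimming, so it reports too little radical.

Similarly, people's memories of dot positions drift toward certain regions of a picture. A model with a preset number of attracting points can merge neighbouring regions and put the points in the wrong places. In both cases, something fixed in advance distorts what is estimated.

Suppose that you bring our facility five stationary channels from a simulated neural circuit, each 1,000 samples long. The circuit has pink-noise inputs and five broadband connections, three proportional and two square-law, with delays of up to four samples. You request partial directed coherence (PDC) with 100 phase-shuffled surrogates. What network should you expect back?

PDC's linear equations correspond to the reference spectra or the preset count, and its connection weights to the concentration or the positions. The square-law inputs fall outside those equations, so expect some weights to be wrong. Unlike the undercounts above, however, the error here can be a large excess of links, even among channels with no nonlinear connection. Other channels probably act as proxies, and since shuffling destroys those relationships too, they test as significant.

Not every lab finds this, so we ask you to check. Request partial mutual information on mixed embedding (PMIME), which accommodates nonlinearity, with lags covering four samples. Score both methods against your wiring over about 100 runs. We expect PMIME to come closer, and if PDC is much denser you should distrust its entire network. Tell us if you later restrict coupling to frequency bands, because PMIME can then fail too.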